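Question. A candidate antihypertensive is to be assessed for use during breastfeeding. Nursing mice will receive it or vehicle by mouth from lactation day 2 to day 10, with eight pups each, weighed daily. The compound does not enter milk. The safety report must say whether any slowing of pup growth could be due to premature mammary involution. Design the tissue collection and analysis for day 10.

Model answer. Direct toxicity to the pups is the obvious concern, but the compound does not reach them in milk.

The harder issue is that the outcome is a total supplied by several separate organs, while a dissection usually takes just one. Wherever contributors can fail independently, a healthy specimen speaks only for itself, and the shortfall may lie in one that nobody collected.

Here the pups draw on five gland pairs, all exposed to an oral drug. Taking only the customary inguinal #4 would bias the report towards "no involution", and could clear a compound that damages lactation.

Mouse gland pairs are not interchangeable. Thoracic #3 can involute prematurely while the same dam's #4 has normal involution markers. This is known from one mutant line and is unexplained, so whether a drug does likewise has to be tested.

Record pup deaths and suckled teats, and photograph all five pairs before cutting. Collect and weigh #3 and #4 from every dam as primary samples, adding any abnormal gland and its control counterpart. Fix one side and snap-freeze the other, never pooling positions. At both, measure alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Compare drug with vehicle within each position, with the dam as the replicate, and report involution wherever alveolar loss accompanies raised pSTAT3, more cell death and reduced pSTAT5.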